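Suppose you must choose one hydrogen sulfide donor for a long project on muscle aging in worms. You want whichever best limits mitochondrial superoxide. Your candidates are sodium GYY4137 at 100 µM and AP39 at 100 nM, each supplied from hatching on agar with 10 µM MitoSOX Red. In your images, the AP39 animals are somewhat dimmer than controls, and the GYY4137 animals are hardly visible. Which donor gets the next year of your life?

Most people would rank the images by brightness and pick GYY4137. But that ranking assumes every worm received equal working dye. GYY4137 can quench MitoSOX right on the plate, which looks like spectacular protection. AP39 appears not to, at its far lower dose. The evidence for both statements is slim, so test your own reagents.

Leave the worms out. For each donor, set up vehicle, donor, dye with vehicle, and dye with donor. Inspect these on seeded plates, then measure them in buffer with xanthine and xanthine oxidase to supply superoxide. Divide the dye-with-donor reading minus its donor blank by the dye-with-vehicle reading minus its vehicle blank. If that falls reliably below one, your ranking cannot stand.

Now repeat the comparison with treatment and staining kept apart. Raise every group without dye, wash three times in M9, and stain briefly in darkness on identical donor-free plates. Allow an hour for gut clearance before imaging. Pilot the timing, because effects may fade after withdrawal. Choose your donor only after checking membrane potential and a second redox readout.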